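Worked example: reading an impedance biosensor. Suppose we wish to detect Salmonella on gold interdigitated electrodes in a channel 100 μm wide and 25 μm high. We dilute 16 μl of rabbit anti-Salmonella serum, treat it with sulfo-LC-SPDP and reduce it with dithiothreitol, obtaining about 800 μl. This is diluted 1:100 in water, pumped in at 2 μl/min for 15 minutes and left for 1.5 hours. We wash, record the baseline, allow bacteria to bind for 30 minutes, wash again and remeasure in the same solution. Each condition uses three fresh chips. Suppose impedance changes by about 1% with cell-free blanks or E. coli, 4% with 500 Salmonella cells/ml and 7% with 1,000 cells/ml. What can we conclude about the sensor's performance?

Let's start with what the subtraction removes. Each chip is compared with its own baseline in the same solution, so fixed differences between chips and liquid conductivity should largely cancel. Drift and washing effects need not cancel, but the blanks put them at about 1%. E. coli adds nothing further, so, assuming a comparable dose and diluent, general bacterial sticking cannot explain 4% and 7%.

Could the coating be too dilute? We dilute the serum 50-fold and then 100-fold, giving 1:5,000. At roughly 10 mg/ml IgG in serum, that leaves 2 μg/ml, and the 30 μl pumped through supplies about 60 ng. A centimetre of channel floor needs only roughly 2 to 4 ng for a monolayer. Only some of that IgG is specific, and other serum proteins compete for gold, so capture may be below its maximum. But all chips receive the same coating, and sparse antibody would weaken the response without creating a preference for Salmonella. Subtracting the background leaves 3 and 6 percentage points, so we see no sign of capacity running out.

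We should also count the cells. Even with continuous flow at 2 μl/min for 30 minutes, we deliver only about 30 or 60, and a static fill would usually contain none. Shed Salmonella antigen could therefore contribute, and its amount per counted cell may differ between cultures. That would still be a Salmonella-dependent signal, but we should not translate it into numbers of captured cells.

We can conclude that the sensor detects this Salmonella preparation at 500 cells/ml, responds roughly proportionally up to 1,000 and distinguishes it from the E. coli tested. The coating is adequate for that result. Whether more antibody improves sensitivity, where the detection limit lies and how the calibration transfers to food samples remain separate questions.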